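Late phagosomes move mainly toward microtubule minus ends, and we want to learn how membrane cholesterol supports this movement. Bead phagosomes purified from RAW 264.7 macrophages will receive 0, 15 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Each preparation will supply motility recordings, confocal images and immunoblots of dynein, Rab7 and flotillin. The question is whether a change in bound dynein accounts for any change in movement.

Abundance will be analyzed first, with particle number as the denominator. Samples will be equalized by their optical density at 600 nm, calibrated with known bead dilutions. Each protein's signal will be plotted on its own against dose, within the linear response of the blot, and filipin staining will document depletion.

We expect Rab7 and flotillin to fall by roughly half and dynein to hold steady. Expressing the motor relative to its recruiter would then yield 1/0.5 = 2, a spurious doubling. Not every laboratory finds the same pattern, so these plots will also test that expectation.

Distribution will be scored on coded images of no fewer than 20 phagosomes per dose. Average dynein intensity around the rim should match the blot, and its standard deviation will measure patchiness.

Movement will be summarized as the proportion moving and their velocity. If fewer move while dynein persists in a smoother ring, we will report impaired transport without motor loss. Blaming dispersal specifically would require a further treatment that breaks up clusters while preserving cholesterol, Rab7 and dynein.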